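A strain whose log abundance change bottoms out at −6 looks twice as sick per generation after seven generations as after fourteen. That struck me in my reading on pooled knockdown screens. Dividing by generations imposes proportionality, and when that fails, possibly through such floors, false hits appear across replicates.

Brain spectroscopy has similar trouble. Leave macromolecules out of the fitted signal shapes, and the shape for the transmitter GABA can widen, probably swallowing neighbouring signals while the fit looks clean. Both analyses dictate a form, and the estimate pays for it.

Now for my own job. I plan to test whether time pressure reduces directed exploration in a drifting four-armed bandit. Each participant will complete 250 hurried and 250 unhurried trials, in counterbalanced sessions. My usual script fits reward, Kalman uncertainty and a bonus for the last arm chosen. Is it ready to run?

What have I dictated? That repetition ends after one trial. Older habits are my missing macromolecules, and the exploration weight is the component that will take them in. Here, though, the estimate goes down, since revisiting recent arms resembles avoiding uncertain ones. If hurrying strengthens those habits, I could invent a fall in exploration. If it weakens them, I could miss one. As with the screens, replication won't tell me.

So the last-choice bonus may be too little control. I'll give each arm a trace, zeroed each session, that moves a fraction α toward one when chosen and toward zero otherwise. Time pressure gets a shift on both α and the trace's weight. Counting distinct other arms sampled since an arm's last visit can match or beat Kalman uncertainty, so I'll cross-validate both measures with both repetition terms in each condition, and report the exploration shift from all four.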